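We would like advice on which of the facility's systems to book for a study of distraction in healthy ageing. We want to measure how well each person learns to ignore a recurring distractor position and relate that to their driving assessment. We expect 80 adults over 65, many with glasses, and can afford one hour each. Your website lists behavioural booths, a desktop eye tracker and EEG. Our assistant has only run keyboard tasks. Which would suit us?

Book the behavioural booths. A keyboard search task measures this learning, suits your assistant and works with glasses. Eye tracking is better only if you need to know where people look first, and varifocals can hamper it. EEG setup would consume much of your hour.

- Allow 15 minutes for consent, vision checks and practice, then 40 for about 600 trials with breaks.
- Show the distractor on two thirds of trials, 65% of those in one position.
- Compare log response times for rare and frequent positions, to limit the influence of general slowing.
- Report the driving correlation with and without adjusting for capture (rare-position minus distractor-absent times), since more distractible people have more to suppress. Use separate rare-position trials for each score.
- Ask people to bring their computer glasses.

Pilot the timing with five or so older adults. Individual learning scores are noisy, so report split-half reliability with and without bivariate outliers, which can inflate it. Note that 80 people can only dependably detect correlations of about .3 or more, and poor reliability could hide a real link.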